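Reading quickly, I would have taken Xbp1 splicing in untreated MC3T3-E1 bone precursor cells for their resting stress level. In fact, replating switches this signal on for hours, possibly through membrane tension as the cells spread, so same-day controls are already disturbed.

An unresponsive piece of chick retina can mislead similarly. Corners left by cutting tend to launch a wave of depolarisation that suppresses light responses, probably through slight injury. Both preparations produce something that passes for the tissue's own behaviour.

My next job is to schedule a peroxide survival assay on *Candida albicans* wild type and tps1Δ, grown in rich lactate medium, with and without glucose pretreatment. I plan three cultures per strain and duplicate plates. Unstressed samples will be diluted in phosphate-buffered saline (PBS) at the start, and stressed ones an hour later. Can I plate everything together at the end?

I also have a transfer just before the readout, which living cells may not tolerate. My dilution tubes are the equivalent of replating or cutting. If the controls lose more cells during their longer wait, my denominator shrinks and survival looks too good. Unlike the replated cells, mine won't benefit from a rest, because the damage is death.

This mutant loses viability within 20 minutes in PBS, apparently by hypoosmotic shock. Even equal waits wouldn't make the ratio safe, since peroxide or glucose could change the fraction lost. So I won't batch the plating. I'll use sterile 1 M sorbitol for every dilution and wash of both strains, and plate each sample promptly. Beforehand, I'll check sorbitol against growth medium over my longest handling time, including pretreated and stressed cells. The counts should match.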